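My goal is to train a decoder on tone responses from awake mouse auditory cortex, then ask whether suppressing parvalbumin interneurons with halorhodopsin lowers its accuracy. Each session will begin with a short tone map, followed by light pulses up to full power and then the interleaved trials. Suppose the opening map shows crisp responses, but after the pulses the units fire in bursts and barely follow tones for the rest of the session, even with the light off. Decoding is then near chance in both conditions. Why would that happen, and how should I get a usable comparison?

Most people would first remove the burstiest trials and retrain the decoder. That cannot restore a normal control, because the remaining light-off trials also come from a cortex that has changed. Equally poor decoding in the two conditions leaves your question unanswered.

Strong halorhodopsin silencing of interneurons can abolish sound responses in awake mouse auditory cortex and leave it lastingly bursty. Why is unsettled. Loss of inhibition might be responsible, but injured or deteriorating tissue can also burst without optogenetics. The link to silencing rests on an unquantified observation from one lab, no harmful dose is established, and labs differ in what they find, possibly because of the opsin or how it is expressed. Test it on your rig as follows.

1. Take an unexposed mouse and save spontaneous activity and a tone map before using the light.
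2. Deliver short pulses without tones, working up from a dim setting only until spontaneous firing visibly increases. With 595 nm light, 1–3 mW/mm² at the surface can be enough, but let firing decide, since brightness alone does not tell you the strength of silencing.
3. Keep experiments with a 25–100% increase. That range is practical, though not proven safe.
4. Compare light-off rates, bursting and tone responses with the saved data, both now and when the session ends.
5. Interleave the decoding trials, with light from 500 ms before each tone until 300 ms after it ends. Subtract the rate in the 200 ms preceding the tone.
6. Run illuminated mice without opsin to look for light damage, and unlit mice for the same duration to look for deterioration.

If gentle light leaves accuracy unchanged and the cortex intact, increase power in steps, repeating the comparison each time. For the session you describe, exclude everything after the pulses and repeat with less light in a fresh animal.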